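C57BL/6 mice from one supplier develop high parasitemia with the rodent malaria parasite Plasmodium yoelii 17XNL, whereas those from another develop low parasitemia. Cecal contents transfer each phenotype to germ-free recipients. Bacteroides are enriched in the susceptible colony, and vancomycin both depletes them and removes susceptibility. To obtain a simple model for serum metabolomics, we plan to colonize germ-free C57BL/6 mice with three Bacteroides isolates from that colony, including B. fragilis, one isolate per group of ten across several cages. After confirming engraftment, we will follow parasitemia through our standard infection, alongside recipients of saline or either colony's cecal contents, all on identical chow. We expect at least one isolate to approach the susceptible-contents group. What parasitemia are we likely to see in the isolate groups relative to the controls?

Parasitemia reflects parasite growth against host clearance, so each isolate group tells me whether one organism, alone in a previously germ-free gut, can shift that balance. I need to see whether the evidence predicts that.

The cecal transfers show that a whole community is sufficient. Enrichment makes Bacteroides a candidate, but a passenger would be enriched too. Vancomycin also removes many Gram-positive anaerobes, so I would get the same loss of susceptibility whether Bacteroides acted alone, needed partners or merely declined alongside the real cause. Nothing here shows that it is sufficient.

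Could a real contributor produce no effect alone? Engraftment is being confirmed, chow is matched and several cages are used, so I can set aside failed colonization, diet and a single odd cage. Missing partners are harder to dismiss. Bacteroides release sugars, succinate and deconjugated bile acids that other bacteria convert further, and they alter which neighbors thrive. In monocolonized mice those routes are absent, however abundant the isolate becomes.

B. fragilis can modulate immunity directly, which gives it some chance. But that property varies by strain, and nothing stated links it to poorer malaria control. Three isolates also aren't three independent chances if they all need a community.

I can't assume the saline baseline, since germ-free immunity is unusual. If those mice run high, equally high isolate groups would show only a failure to protect. Still, losing susceptibility with vancomycin fits better with a community adding susceptibility, so I lean toward a fairly low baseline.

I therefore expect all three isolate groups, including B. fragilis, to stay near the saline controls, probably toward the resistant-contents group and well below the susceptible-contents group. That would leave a role for Bacteroides within a community open, and I would base the serum metabolomics on the two cecal-transfer groups.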